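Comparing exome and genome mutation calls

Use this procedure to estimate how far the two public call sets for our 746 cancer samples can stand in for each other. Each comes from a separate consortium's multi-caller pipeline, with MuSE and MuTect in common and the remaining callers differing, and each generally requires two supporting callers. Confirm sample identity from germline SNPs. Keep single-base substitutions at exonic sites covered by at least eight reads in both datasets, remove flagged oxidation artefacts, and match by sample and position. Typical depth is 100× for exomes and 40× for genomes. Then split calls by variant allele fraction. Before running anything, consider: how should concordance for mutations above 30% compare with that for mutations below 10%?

Let's follow a mutant DNA fragment. It keeps its substitution through extraction and library preparation, and although its neighbours may pick up oxidation damage, we filter flagged artefacts. Its main hazard is never being read. At 35% allele fraction, it and its copies supply about 35 exome reads and 14 genome reads. At 5%, they supply about five and two. If a call needs roughly three reads, it clears that bar nearly 90% of the time in the exome but only about a third of the time in the genome. Our eight-read floor does little to rescue it.

Next it meets different callers. Could they create the disagreement? To erase the trend, they would have to reject well-supported mutations about as often as marginal ones, which is unlikely with two shared callers and consensus voting. They will matter mostly for weak evidence, reinforcing the trend. We are also asking whether the finished call sets are interchangeable, so pipeline differences belong in the answer, although we cannot attribute every mismatch to sequencing method.

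We should expect much higher concordance above 30%, roughly 80–90% or better, and probably under half below 10%, with the genomes missing more. The sets can largely substitute for each other for high-fraction mutations, but poorly for low-fraction ones.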